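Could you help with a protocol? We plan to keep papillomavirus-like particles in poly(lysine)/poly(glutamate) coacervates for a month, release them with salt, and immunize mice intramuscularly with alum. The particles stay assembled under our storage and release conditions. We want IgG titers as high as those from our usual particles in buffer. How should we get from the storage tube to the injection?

Most people would ask first whether the particles fall apart, but you say that yours stay assembled. I would look at what else is in the tube. Releasing a cargo does not remove its carrier, and a material chosen because it sticks to things may go on sticking during later steps that need clear surfaces.

You have two such surfaces: the particle, which B cells must recognize, and the alum, which adsorbs it. Charged polypeptides could occupy either. You might then get low titers from perfectly intact particles and blame the month in storage.

Parvovirus recovered from this polymer pair and injected with alum raises less IgG than free virus, even unheated and fully infectious. The mechanism is unsettled, and for your particles the deficit is only a suspicion. Still, plan for the polypeptides to interfere, and don't count on them as extra adjuvant.

Before fixing the protocol, compare antibody binding to released and free particles in solution at equal capsid concentration. Weaker binding would suggest masking. Then pellet the alum from each formulation and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen), including an alum-free blank because surviving droplets also sediment. Follow with a small immunization comparing freshly encapsulated and released particles against free ones, at matched antigen and alum doses. If the released material falls short, try removing the polypeptides before adding alum. That remedy is untested, so accept it only if the IgG recovers.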